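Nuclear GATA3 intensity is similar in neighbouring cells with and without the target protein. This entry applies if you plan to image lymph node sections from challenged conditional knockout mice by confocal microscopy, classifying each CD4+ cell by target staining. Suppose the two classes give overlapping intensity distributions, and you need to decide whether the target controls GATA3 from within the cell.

Image sections from separate, equally challenged control mice with identical settings. If your target-positive cells have less GATA3 than CD4+ cells there, the overlap cannot exclude an intrinsic role. If they match, they are usable controls.

Neighbours can fail together. Protein-retaining cells share the Th2 defect in mesenteric nodes of Bcl11b dLck-iCre mice carrying Heligmosomoides polygyrus bakeri, despite an intrinsic defect in mutant cells. Its extension to other models isn't established. Record your overlap as unresolved, and compare congenically marked mutant and control donors in challenged mixed bone marrow chimeras.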